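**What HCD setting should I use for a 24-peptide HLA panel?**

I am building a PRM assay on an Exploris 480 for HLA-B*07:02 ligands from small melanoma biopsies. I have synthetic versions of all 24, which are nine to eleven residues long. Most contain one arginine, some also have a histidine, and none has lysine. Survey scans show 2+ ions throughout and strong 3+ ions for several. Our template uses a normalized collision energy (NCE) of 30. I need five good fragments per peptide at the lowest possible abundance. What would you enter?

Give each precursor its own value, and expect some to want about half of your template setting.

Count Arg, Lys and His anywhere in each peptide, leaving out the N-terminal amine. An ion with more charges than that count is overcharged, which covers all your 3+ ions and the 2+ ions with only one basic residue. A proton with no basic side chain to hold it probably promotes cleavage at very little energy. Keep these ions, since they are often the brightest, and tune them first.

For your short 3+ ions, guess the mid-teens. That can be about ten units below the same peptide's 2+ optimum, although the evidence for that gap is too thin to make it a rule. Do not compromise on 22 because you need five fragments. Five can already be strong in the mid-teens, and extra energy can destroy the long ones. Surviving precursor is fine. For ions that are not overcharged, guess 26 to 30.

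Then measure, including those ions, since some will also benefit:

1. Infuse the standards in pools where no precursors share an isolation window.
2. For every charge state, step NCE from 4 to 42 by 2, taking five scans per setting in random order. Starting at 20 could miss the peak.
3. Discard precursor-derived ions and fragments shorter than three residues.
4. Average the replicates and rank the fragments at each energy. Choose the energy that gives the fifth-ranked fragment its highest absolute intensity.
5. Check that this signal drops on both sides, and divide it by the fifth-ranked intensity at NCE 30. A ratio of at least 1.5, with p below 0.05 in a one-sided Welch's test, is a clear benefit.
6. Confirm the dominant charge state by LC-MS, and record reference spectra at the selected energy.

Remeasure if you change instruments. These individual settings will not carry over to wide-window DIA, where many precursors share one energy.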